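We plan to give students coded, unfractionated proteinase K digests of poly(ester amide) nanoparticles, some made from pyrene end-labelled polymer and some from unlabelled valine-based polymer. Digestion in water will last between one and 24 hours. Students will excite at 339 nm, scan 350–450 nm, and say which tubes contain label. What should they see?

Best answer: The enzyme's own fluorescence won't confuse them, because tryptophan is barely excited at 339 nm.

Comparing an environment-sensitive dye across different reaction times can be treacherous. In these particles, I_III/I_I goes up from about 0.61 to 0.67–0.69 and can then drop partway, possibly as fragments aggregate, so it won't reliably identify a digest's age.

Your students only have to decide whether pyrene is present. A change of about a tenth in relative band height neither removes its spectrum nor creates one in an unlabelled tube, and nothing is separated from these digests.

Expect structured emission, with bands near 376 and 387 nm, from every labelled sample, and only background from the others. One scan per tube, compared with a blank, will do.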